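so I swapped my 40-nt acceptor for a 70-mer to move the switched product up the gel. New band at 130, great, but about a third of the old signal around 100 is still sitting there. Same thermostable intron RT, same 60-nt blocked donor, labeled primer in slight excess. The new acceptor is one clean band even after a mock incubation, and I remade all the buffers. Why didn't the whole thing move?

The leftover band is probably an acceptor-independent product that was hiding under your old one.

My first suspect is the donor. Despite the block, the RT can jump onto a second donor, giving about 100 nt if it enters internally or 120 from the end. Free primer may also initiate directly at the donor's end, or serve as an acceptor. Either gives 60 nt plus the primer's length. Foldback of the 60-nt cDNA is another possibility.

Run a no-acceptor reaction, where the band should persist, alongside complete reactions with excess primer and with 1.5-fold excess donor. Extra donor should reduce free-primer products but may increase donor jumps. For foldback, try a hotter, more denaturing gel, since a hairpin's mobility will often shift, and change the donor's 5′ sequence.

Your earlier efficiencies were probably inflated, and repeated donor jumps can reach 130 too. Sequence both regions without acceptor-specific PCR primers, and count only the share where a complete donor copy continues into acceptor. Until then, treat the 130 signal as an upper bound on that product.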